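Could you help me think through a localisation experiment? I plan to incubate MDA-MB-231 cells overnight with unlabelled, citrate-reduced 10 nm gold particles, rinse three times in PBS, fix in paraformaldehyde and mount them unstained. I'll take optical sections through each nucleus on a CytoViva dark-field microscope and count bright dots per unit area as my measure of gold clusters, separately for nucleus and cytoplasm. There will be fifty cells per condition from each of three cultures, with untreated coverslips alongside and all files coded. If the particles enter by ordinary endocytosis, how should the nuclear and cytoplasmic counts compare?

Dark-field detects scattered light, so granules and lipid droplets can also appear as dots. However, gold packed into endosomes overnight generally scatters much more brightly than these, and your coded, untreated coverslips will show how much the cells contribute. Use one brightness threshold throughout and subtract that background for each compartment.

You should find far more dots per unit area in the cytoplasm, often concentrated around the nucleus, with nuclear counts close to untreated levels. Endocytosed particles remain inside endosomes and lysosomes, without access to nuclear pores. An occasional dot over the nucleus will usually be a cluster above or below it, coming into sharpest focus in another section.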